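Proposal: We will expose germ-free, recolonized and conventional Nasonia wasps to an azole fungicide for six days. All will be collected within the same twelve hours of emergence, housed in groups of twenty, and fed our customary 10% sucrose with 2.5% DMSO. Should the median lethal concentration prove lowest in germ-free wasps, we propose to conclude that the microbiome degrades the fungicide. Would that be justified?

Review: Most readers will worry that germ-free insects develop at a different pace and so differ in adult age, but your collection window settles that. My concern is that a customary exposure liquid is assumed to act identically once the biology around it has been simplified. Chemicals often have more effect in simplified systems. The inhibitor targocil stops Staphylococcus growing in laboratory broth, yet in human serum much larger doses can fail to halt accumulation of the wall polymer that it targets, for reasons still unknown.

Your simplified system is the germ-free wasp, and the chemical whose potency may shift is DMSO as much as the fungicide. Any solvent mortality would pull the apparent lethal concentration down in just that group, producing your predicted result with no degradation at all.

I cannot say that wasps respond this way, but germ-free adult Drosophila can die from 2.5% DMSO alone, a level that conventional flies tolerate. Retaining it with a solvent-free arm risks an explained but unusable curve. Please budget for about 0.25% throughout, with stocks at 400 times each dose, and drop the top dose if it won't dissolve. Verify over six days that vehicle survival follows solvent-free survival separately in germ-free, recolonized and conventional wasps. Then estimate each group's fungicide response against its own vehicle control, remembering that a remaining difference would suggest protection, while showing degradation requires measuring the fungicide and its breakdown products.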